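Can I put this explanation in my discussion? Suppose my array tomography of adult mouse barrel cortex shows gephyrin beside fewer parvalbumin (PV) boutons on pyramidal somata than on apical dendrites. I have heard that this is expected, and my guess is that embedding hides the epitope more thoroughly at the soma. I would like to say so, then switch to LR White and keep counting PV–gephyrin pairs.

No. You can state the pattern: in these arrays, gephyrin staining overlooks a fifth to a third of somatic PV synapses and around a tenth of dendritic ones. Masking is unproven, as the protein might instead be sparse or absent, and the somatic excess remains unexplained. Gephyrin-negative PV synapses also persist in LR White, despite its better antigen preservation. Write "without detectable gephyrin." To avoid understating the soma's share, count PV boutons containing GAD, VGAT and synapsin beside GABA-A receptor α1, measure what both postsynaptic labels miss per compartment, and drop the gephyrin requirement.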